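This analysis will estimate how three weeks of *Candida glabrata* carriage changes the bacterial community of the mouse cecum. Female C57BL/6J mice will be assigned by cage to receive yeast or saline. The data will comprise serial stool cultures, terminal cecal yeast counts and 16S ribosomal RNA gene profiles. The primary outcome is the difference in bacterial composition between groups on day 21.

The comparison requires confirmed carriage without antibiotics, which would themselves alter the outcome. We will therefore pilot one 10⁸-cell gavage across several cages, providing chow and plain water. Undiluted plating will give a detection limit of 200 CFU/g or lower, against an anticipated cecal burden near 10³ CFU/g. That expectation rests on a single facility, and unexplained clearance within days occurs in others. The main study will proceed only if most inoculated mice plateau and stay positive through day 21 while controls remain negative. The fraction positive will accompany all community results.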